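My reading today keeps returning to one idea: a signal that can leave its source may be credited to whatever catches it.

Nanovials are tiny open particles, each holding one cell and capturing its secreted antibody. During bulk loading, antibody drifts through the shared liquid into other vials, so silent cells look productive. A soluble blocker intercepts the strays.

In PET tracking, injected cells carry a radioactive metal. Those that die release it, and it settles in bone, exaggerating how many cells arrived there. A metal-binding drug helps the animal excrete it. Both methods thus have a source, an escape route and an innocent recipient.

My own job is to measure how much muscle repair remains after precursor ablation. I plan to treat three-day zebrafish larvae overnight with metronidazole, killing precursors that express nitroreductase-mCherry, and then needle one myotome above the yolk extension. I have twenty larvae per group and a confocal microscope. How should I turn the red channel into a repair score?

I would be destroying labelled cells right beside the structures I want to score, and freed label can mark bystanders. Dying precursors are my source, like the dying injected cells, and injured fibres are the likely recipients, like the neighbouring vials. A total of red fibres would flatter the survivors and make ablation look less effective.

The particular fact here is that wounding ablated larvae can briefly redden existing fibres, probably through uptake of released mCherry. Such fibres need never have fused with a precursor. I have no established blocker, so I must sort them by history.

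I'll image the same myotomes in 3D before wounding, a few hours afterwards and daily for three days, at fixed settings, including vehicle and unwounded controls. I'll exclude and report fibres that were already red, and those that redden within hours and fade. Only lasting label gained from about one to two days, with the window set by vehicle larvae, will enter my repair score.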